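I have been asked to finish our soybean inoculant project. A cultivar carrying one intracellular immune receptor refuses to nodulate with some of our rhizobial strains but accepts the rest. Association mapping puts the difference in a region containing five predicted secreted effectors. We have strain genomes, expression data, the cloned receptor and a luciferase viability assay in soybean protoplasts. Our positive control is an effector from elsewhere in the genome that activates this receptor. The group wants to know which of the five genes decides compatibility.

A mapping peak arises where strains differ, so a gene they all share leaves no signal. Every strain might make the recognised effector, the trigger, while the nodulating ones also make a suppressor. If I only pair candidates with the receptor, a suppressor will have no death to prevent and will look inert. My first plate must therefore test rescue too.

I will start by checking our control effector's presence, sequence and expression across the strains. If it is intact and expressed in those that nodulate, suppression becomes a strong possibility.

Next I will clone that trigger and both the excluded and nodulating strains' alleles of every candidate that differs in protein or expression, however slightly. Any cleavable signal peptides come off. I will confirm that receptor plus trigger kills soybean protoplasts, since another species might lack signalling partners, and lower the receptor DNA if it kills alone.

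Then I will run these wells together, keeping the trigger dose fixed and replacing omitted components with a neutral construct:

- Receptor alone gives the baseline, B.
- Receptor plus trigger gives the death reference, D.
- Receptor plus each allele tests recognition.
- Receptor plus trigger plus each allele gives S.
- Matching wells without receptor reveal toxicity or effects on luciferase.

Within each preparation, I will calculate rescue as (S − D)/(B − D). A suppressor explains compatibility if the nodulating allele rescues, even partly, the other allele does not, and neither shifts the baseline. Receptor-dependent death with only the excluded strain's allele means ordinary recognition. Binding or phosphorylation cannot settle this, because unrecognised variants can show both.

Finally, I will check that the tested alleles predict nodulation across our collection, marking other variants as untested. The answer applies to this cultivar, since another receptor might recognise the suppressor. This reasoning comes from pathogens and may not hold for a mutualist, so both explanations get wells.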